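When a test finds nothing, how much has it excluded?

Papillomavirus breaks its circular genome when it inserts into human DNA, and a PCR test can detect this through the loss of a short viral stretch. But the circle can break in many places. Breaks outside that stretch go unnoticed, and insertions are undercounted.

Prion testing has a similar gap. Mice infected through blood may carry abnormal protein only in the spinal cord, or have none detectable, for reasons nobody knows. The standard brain and spleen tests score them as uninfected.

Both methods let one variety of a thing speak for all its varieties.

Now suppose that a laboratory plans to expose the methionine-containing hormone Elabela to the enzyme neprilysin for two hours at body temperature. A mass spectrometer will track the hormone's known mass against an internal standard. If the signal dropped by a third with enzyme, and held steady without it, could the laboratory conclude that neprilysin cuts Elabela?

The chosen mass is as restricted a view as one stretch of DNA or two organs. Methionine can pick up oxygen, taking an unbroken molecule out of sight, and nearly half the hormone can be in that state by the end. The entire drop might therefore be mistaken for cutting. Nor does the steady control settle it, since oxidation may depend on the enzyme preparation.

Unlike the most elusive prion disease, this hidden form is visible to the same instrument. The laboratory should scan the first and last samples for fragments and for whole hormone heavier by 16 or 32 daltons. It should then measure every full-length form in each sample, add their normalized signals, and claim cleavage only if that total declines while fragments accumulate.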